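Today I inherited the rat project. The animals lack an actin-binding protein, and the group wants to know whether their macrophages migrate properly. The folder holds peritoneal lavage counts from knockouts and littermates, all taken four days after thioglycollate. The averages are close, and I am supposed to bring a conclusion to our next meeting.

I can't conclude much yet. A late count balances arrivals against losses, and sluggish cells might both arrive and depart slowly, leaving the total untouched. That cancellation is unproven, but these data cannot exclude it.

I need to make the cells leave over a short window. On day 4, I'll randomize each genotype to intraperitoneal lipopolysaccharide (LPS) or vehicle and count live lavage macrophages four hours later. The dose I know, 1.25 µg, is for mice, so I must first find one that clearly lowers counts in wild-type rats.

Retention will be the LPS geometric mean over the vehicle geometric mean. I'll estimate the knockout-to-control retention ratio by exponentiating the genotype-by-treatment interaction on log counts. A ratio above 1 suggests poor exit.

Since cells can also vanish by sticking or dying, I'm booking transwells regardless. I'll use cells that never saw LPS and compare genotypes separately with and without MCP-1.

I'll write "normal" only if both assays' confidence intervals fit within margins I set now. At the meeting, I can say that accumulation looks similar.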